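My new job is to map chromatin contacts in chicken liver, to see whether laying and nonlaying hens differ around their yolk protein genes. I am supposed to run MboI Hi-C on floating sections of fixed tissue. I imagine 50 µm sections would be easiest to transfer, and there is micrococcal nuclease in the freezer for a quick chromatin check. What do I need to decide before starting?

Thickness comes first. In fixed mouse liver, MboI digests floating sections poorly beyond about 10 µm even where micrococcal nuclease succeeds, so my quick check could mislead me. Chicken may have another limit. I'll fix one block in 1% paraformaldehyde for 4 h at 17°C, put equal tissue amounts cut at 10, 20 and 50 µm through full SDS treatment and MboI, and run the de-crosslinked DNA alongside uncut controls. I'll work at 8–10 µm unless something thicker matches the 10 µm digest and ligates too.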